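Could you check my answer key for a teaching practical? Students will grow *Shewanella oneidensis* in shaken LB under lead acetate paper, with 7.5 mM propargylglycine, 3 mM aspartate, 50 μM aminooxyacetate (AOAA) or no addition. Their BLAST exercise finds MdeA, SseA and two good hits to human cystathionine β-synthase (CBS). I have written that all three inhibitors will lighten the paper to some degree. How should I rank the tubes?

Rank AOAA darkest, untreated and aspartate about equal, and propargylglycine palest.

The AOAA answer is the important correction. Your CBS hits are the cysteine synthases CysK and CysM, which use up sulfide. AOAA attacks their cofactor, pyridoxal phosphate, while the main producer, the γ-lyase MdeA, keeps running at this dose. More sulfide therefore escapes. Neither LB nor a dose as low as 50 μM is a reason to expect no change. Propargylglycine blocks MdeA, whereas aspartate acts on the minor SseA route.

Set up the practical this way:

1. Have students label each hit as a producer or consumer from its annotated reaction before predicting anything.
2. Expose 2% lead acetate paper for about 20 hours. Rehearse first, so that the control stays light enough for darkening to show.
3. Quantify sulfide with methylene blue and divide by cell density.
4. If available, include a cysK deletion, which should release extra H₂S, and its complemented strain, which should resemble wild type.

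Tell the class that CysK is only the inferred target. They can test this by checking whether AOAA has little further effect on the deletion strain.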